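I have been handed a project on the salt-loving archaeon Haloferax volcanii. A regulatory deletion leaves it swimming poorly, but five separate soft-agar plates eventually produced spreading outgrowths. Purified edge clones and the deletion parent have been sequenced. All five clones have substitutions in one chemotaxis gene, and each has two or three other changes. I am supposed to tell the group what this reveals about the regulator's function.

Five hits convince me that the gene was selected, but selected for what? Those edges would favor faster spreading with or without the deletion. The real suppressors could be among the scattered changes.

What I lack is wild type with the same history. I will run independent colonies beside the mutant, matching agar, salt, temperature, light and time, and purify their edges even if nothing looks unusual. I will sequence those clones and their unselected parent, subtract parental variants in each background, and check for large deletions.

If the chemotaxis gene turns up there too, at any position, it is probably a plate adaptation. Its absence would be less decisive, since two controls miss a gene hit in half of lineages a quarter of the time. I can cheaply sequence that locus in more isolates.

Then I will sort the mutant-specific changes by pathway and ask which could offset the deletion. I don't know whether this problem is common in archaea, so everything stays a candidate until I rebuild the alleles, singly and together, and score spreading early.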